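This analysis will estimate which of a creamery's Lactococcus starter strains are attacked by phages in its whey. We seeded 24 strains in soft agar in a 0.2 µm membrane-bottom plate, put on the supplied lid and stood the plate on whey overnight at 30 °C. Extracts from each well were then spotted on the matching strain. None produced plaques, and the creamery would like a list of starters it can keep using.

Listing all 24 as unaffected could pass susceptible starters. Loosely lidded wells can lose liquid even while touching whey, and soft agar may then yield no phage.

We will treat these negatives as inconclusive and repeat with adhesive PCR film pressed onto every rim, leaving no vents. Phages enter without evaporation drawing them upward, and restricted air does not prevent enrichment.

Evidence on covers is narrow, so we will compare starting and final volumes and include whey spiked with a known phage. We will interpret negatives only if volumes hold and that phage amplifies.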